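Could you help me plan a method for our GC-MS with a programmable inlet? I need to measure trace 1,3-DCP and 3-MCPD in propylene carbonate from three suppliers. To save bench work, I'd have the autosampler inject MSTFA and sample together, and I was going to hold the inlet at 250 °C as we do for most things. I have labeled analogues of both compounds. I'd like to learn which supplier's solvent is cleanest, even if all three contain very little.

A quick run at 250 °C could make all three solvents look equally clean by missing their smallest peaks. Held at constant temperature, an inlet gives more response for these compounds near 100 °C than at 200–250 °C.

Your inlet offers a further option, so ramp it from 60 to 250 °C at 2 °C/s with 120 seconds splitless. Relative to a standard fully derivatized in a vial, expect most of the response for 1,3-DCP and about half for 3-MCPD. Add both labeled analogues before any sample preparation, and the ramp will give accurate concentrations despite those partial yields.

Results differ between labs, so check the settings on your own instrument. Draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of standard. Run triplicates with the ramp, then at constant 100, 150 and 250 °C with 60 seconds splitless. Judge them by raw areas, as labeled-standard ratios mask losses. Compare the suppliers using the ramp, unless a fixed setting gives your weaker analyte a stronger repeatable peak, in which case use that.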